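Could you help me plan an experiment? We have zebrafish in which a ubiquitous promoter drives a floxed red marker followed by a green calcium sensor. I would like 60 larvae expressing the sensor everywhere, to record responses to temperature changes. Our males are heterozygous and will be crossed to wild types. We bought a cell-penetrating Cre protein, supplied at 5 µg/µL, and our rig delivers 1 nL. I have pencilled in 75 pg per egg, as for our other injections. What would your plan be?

Raise the dose to about 1 ng per egg. That change matters more than anything else here, because 75 pg of TAT-Cre will almost certainly leave your sensor switched off. Such amounts suit many mRNAs, which are translated repeatedly, but protein gets no resupply, and that is probably why so much more is needed. Do not compromise at 0.5 ng, where most larvae come out mosaic. If you are unsure of your drop size, lean towards 2 ng. Around 10 ng conversion is essentially complete, but you would lose about half the embryos.

1. Confirm the mass concentration of your lot. The needle concentration in µg/µL is the dose in ng divided by the volume in nL, so you need 1 µg/µL. On the morning of injection, add 2 µL of stock to 8 µL of ultrapure water and keep it on ice.

2. Divide the larvae you want by the product of the healthy and fully converted fractions. That product should be near two thirds, so 60 larvae need about 90 carriers. Take 120 for safety, which means 240 eggs from your cross.

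3. Inject into the cell at the one-cell stage. Putting the protein in the space under the chorion will not work, despite the tag.

4. Keep uninjected and mock-injected siblings from each clutch.

5. Score at four days. Look for the sensor throughout the body and for complete absence of red, since mosaics will also have green cells.

6. If the fish are healthy but mainly patchy, double the dose. Lower it only if deaths and deformities clearly exceed those in the controls.

This guidance rests on one protein lot and one reporter, and the point between 1 and 10 ng where toxicity starts is unknown. Since your transgene is different, try 0.5, 1, 2 and 5 ng if eggs allow, and keep whichever gives the most healthy, fully switched larvae per carrier injected.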